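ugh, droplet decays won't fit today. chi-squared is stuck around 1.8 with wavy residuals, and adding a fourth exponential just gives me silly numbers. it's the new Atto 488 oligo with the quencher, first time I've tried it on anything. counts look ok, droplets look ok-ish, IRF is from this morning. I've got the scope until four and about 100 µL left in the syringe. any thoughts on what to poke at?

My first bet is an IRF mismatch, since timing can drift after the morning and extra exponentials won't fix that. Go back to three components and refit with the IRF shift and background free. Then run a roughly 1 µM solution of free Atto 488 or fluorescein in droplets at a similar count rate. It should give a single exponential near 4 ns. If it doesn't, work through 1 to 3. If it does, go to 4.

1. A stale IRF puts the wiggles mostly around the rising edge. Retake it at the same laser setting and count rate, ideally with fluorescein quenched in saturated KI, which matches your emission colour.

2. Pile-up can hide behind a normal average count rate, because the photons arrive in bursts. Attenuate fivefold with an ND filter and see if the fit improves. Aim for about 1% of the laser repetition rate inside the droplets.

3. Background or scatter matters more with a quenched probe, so check this even if the dye passes. Record buffer-only droplets, include that decay in the fit, and keep only photons from droplet centres if you can.

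4. The oligo may have a spread of lifetimes, or be sticking to the droplet surface. Measure 10 µL on a coverslip. If that is equally awkward, it's probably the probe itself, so try a lifetime distribution. If it fits well, look for bright droplet rims and try a PEG-based fluorosurfactant or 0.05% Tween 20 in the sample. Low salt can also distort a DNA hairpin's decay in perfluorodecalin/perfluorooctanol droplets, so if your setup is similar, try 150 mM NaCl and compare with the coverslip again.

Pause the sample pump while you troubleshoot, since 100 µL lasts only 50 minutes at 2 µL/min, and set 20 µL aside. Before four, make sure you've saved a fresh IRF, the dye, the blank, and the oligo in both bulk and droplets, so you can do the fitting later. If it still won't behave, the intensity-weighted mean lifetime is usually good enough for comparing samples.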